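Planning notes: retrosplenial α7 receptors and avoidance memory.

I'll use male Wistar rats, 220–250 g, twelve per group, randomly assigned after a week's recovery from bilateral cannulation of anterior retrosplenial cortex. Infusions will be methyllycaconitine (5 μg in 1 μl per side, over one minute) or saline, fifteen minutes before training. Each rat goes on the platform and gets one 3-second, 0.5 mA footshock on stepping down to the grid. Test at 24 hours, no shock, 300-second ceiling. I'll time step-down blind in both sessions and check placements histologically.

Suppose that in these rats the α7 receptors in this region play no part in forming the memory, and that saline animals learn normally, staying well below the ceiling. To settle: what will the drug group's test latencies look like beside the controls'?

Methyllycaconitine competitively blocks α7 nicotinic receptors. A 1 μl infusion acts mainly within roughly a millimetre or two of the tip, covering training and early consolidation, and should have cleared by the test. Latency at 24 hours therefore reflects what was learned and retained.

Could the drug change how strong the shock feels? It would have to reach pain pathways in quantity or substantially alter shock processing locally. The total 10 μg is about 0.04 mg/kg, far below usual systemic doses of a few mg/kg. Retrosplenial cortex is not needed to detect footshock, and 0.5 mA for three seconds is well above threshold, so a shift large enough to alter learning is unlikely.

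The drug group's test latencies should therefore look like the controls'. Both groups should step down quickly in training and wait considerably longer at test, with similar medians, widely overlapping ranges and no reliable difference on a Mann–Whitney test. With controls well below 300 seconds, the ceiling will not be creating that similarity.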